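Poor gene silencing in gourd seedlings is easily read as a sign that too few bacteria delivered the vector. Yet seeds soaked at the density customary for leaves respond much less often than seeds in a more dilute suspension. Overload may stress them or provoke their defences.

A similar misreading awaits anyone expanding a yeast gene array by nicking the DNA at both ends. Two powerful nicks can yield fewer new repeats than one powerful nick with a weaker partner, possibly because coincident breaks prevent useful repair. In either case, failure at full strength says little about what moderate strength can do.

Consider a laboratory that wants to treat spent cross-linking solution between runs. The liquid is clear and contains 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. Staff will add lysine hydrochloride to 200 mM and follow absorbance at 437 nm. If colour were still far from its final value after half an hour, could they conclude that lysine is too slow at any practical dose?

The inference treats the largest dose as the best possible case. Lysine concentration stands where bacterial density and nick strength stood, so the staff risk underestimating the reagent and discarding a useful treatment.

For this reaction the downturn is real. Colour forms fastest near 50 mM, whereas 200 mM is slower than 20 mM. Every addition of the hydrochloride also raises the salt concentration, which is the probable cause.

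The proper test covers 20, 50, 100, 150 and 200 mM at constant pH, together with 50 mM supplemented with 150 mM NaCl. A shift of that control toward the 200 mM curve would show that salt contributes. Readings every five minutes give speed, while the common 24-hour value of the high doses defines full apparent conversion. Expect roughly 70–75% in half an hour at 50 mM. Since colourless adducts escape detection, base any disposal decision on a direct aldehyde assay.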